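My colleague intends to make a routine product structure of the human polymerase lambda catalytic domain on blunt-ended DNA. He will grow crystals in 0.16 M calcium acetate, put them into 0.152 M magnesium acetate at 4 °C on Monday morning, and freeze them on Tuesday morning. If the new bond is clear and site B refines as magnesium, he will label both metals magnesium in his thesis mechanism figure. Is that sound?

He should test site A separately before labeling it. Calcium can still predominate there despite product and a fully magnesium site B, although this rests solely on occupancy refinement in one crystal form. Have him refine magnesium, sodium and mixed calcium/magnesium models, then compare B-factors, difference maps and loosely restrained distances to oxygen. Contacts near 2.1 Å without excess density justify his label. Contacts near 2.4 Å alone call for an anomalous map to distinguish sodium from partial calcium. If long contacts come with excess density or an anomalous peak, he should add calcium and refine its occupancy.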